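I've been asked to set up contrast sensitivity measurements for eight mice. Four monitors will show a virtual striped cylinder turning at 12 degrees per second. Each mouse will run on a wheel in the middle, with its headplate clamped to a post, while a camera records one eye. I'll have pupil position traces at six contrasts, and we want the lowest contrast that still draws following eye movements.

Does the display need any special handling? I remember that it does when software keeps a cylinder centered on a freely moving mouse. Shifts that come too quickly leave the animal looking agitated, and sometimes its jerk shifts the cylinder again and sets off another reaction. Startle at the sudden movement is the likely reason, though tracker jumps might be responsible. On that kind of rig I'd low-pass filter the centering position and lengthen the window with live mice until the cycle stopped.

Here, though, the headplate is clamped. Running turns the wheel and leaves the head where it is, so I set the cylinder's center once. Neither a real head movement nor a tracking mistake can shift it, which rules out the cycle under either explanation.

The pupil traces only go to offline analysis, so they need just the ordinary cleanup for tracker noise, blinks and saccades. I'll align the center with the head, calibrate the eye camera and run the six contrasts as usual, with no added slowing.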